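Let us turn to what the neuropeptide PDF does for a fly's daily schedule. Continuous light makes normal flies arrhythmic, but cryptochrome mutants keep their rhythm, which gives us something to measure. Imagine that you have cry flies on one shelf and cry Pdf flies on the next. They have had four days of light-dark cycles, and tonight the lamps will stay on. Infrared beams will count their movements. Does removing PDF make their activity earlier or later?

Most of you would choose one lamp setting and subtract the peak times. But your answer would depend on that setting. These animals still have eyes, and the double mutants can peak hours behind the controls in dim light and hours ahead in bright light. The controls scarcely budge. The mechanism remains unsettled.

So test both genotypes at about 30, 300 and 1,000 lux. Fit peaks on day two, while the rhythms persist, and compare circular means at each brightness. Name a general direction only if all three agree. Otherwise, report each shift with its intensity.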